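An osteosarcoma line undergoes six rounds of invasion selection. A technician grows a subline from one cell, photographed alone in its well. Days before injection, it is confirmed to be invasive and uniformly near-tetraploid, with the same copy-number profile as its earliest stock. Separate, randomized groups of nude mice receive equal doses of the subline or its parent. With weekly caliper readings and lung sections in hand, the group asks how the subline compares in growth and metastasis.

Question 1. Must the group establish which subpopulation produced each lesion before interpreting these data?

Answer. No. That work is needed when an enriched population is injected without cloning. Such a population can keep its trait for months while carrying parental-like cells that later dominate the tumors, so a marker's share must be compared between inoculum and lesions. Here the subline came from one photographed cell and was checked just before use. Cloning removed any other cells that had come through the selection, so the ordinary comparison is appropriate.

Question 2. What steps should the analysis follow?

Answer. First, report how many injected mice developed tumors in each group. Second, convert the caliper readings to volumes by multiplying length by width squared and dividing by two, taking width as the shorter dimension. Third, plot each animal's curve and compare growth with a model that allows for repeated measurements, such as a mixed model of log volume in established tumors. Fourth, have someone blinded to the groups score equally sampled lung sections. Fifth, compare the proportion of mice with metastases and the burden per mouse, taking account of primary tumor size and time since injection. Finally, give the differences with confidence intervals. The mouse is the unit throughout, because sections from one animal are not independent.

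Question 3. What may the group conclude?

Answer. They may attribute the tumors and lung deposits in the subline group to that clone, and state how it compares with the parent at this dose and site in nude mice. They should keep the claim specific to the clone. It may differ from its parent in many ways, so this comparison cannot show that invasiveness or tetraploidy caused a difference. A broader claim would need independent clones, other lines and experiments that alter the trait directly.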